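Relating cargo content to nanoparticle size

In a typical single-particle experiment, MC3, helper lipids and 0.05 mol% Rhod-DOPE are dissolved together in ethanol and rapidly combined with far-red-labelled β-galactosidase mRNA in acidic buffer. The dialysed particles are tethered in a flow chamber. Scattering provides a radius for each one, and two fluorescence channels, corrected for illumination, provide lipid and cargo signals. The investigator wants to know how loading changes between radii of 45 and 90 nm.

The telling detail is that anionic Rhod-DOPE was present while MC3 was positively charged. It probably enters the core as mRNA does, so expect it to report volume. Cargo/rhodamine should then stay nearly constant over this range, and reading rhodamine as area would falsely imply that the largest particles are packed half as densely. Fit log intensity against log radius for loaded particles, obtaining cargo slope a and dye slope b. The ratio changes by 2^(a−b). Interior location is only inferred, so verify that b approaches 3, while a labelled PEG-lipid control gives about 2.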